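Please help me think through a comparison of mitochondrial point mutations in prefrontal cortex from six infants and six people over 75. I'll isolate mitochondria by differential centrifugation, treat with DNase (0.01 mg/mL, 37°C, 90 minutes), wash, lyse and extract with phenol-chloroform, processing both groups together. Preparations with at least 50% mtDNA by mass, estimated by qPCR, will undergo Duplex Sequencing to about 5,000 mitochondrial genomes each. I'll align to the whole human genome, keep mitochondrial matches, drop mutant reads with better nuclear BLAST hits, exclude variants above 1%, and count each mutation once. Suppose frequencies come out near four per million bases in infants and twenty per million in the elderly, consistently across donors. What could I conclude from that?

My first question is how many mutations these frequencies represent. Five thousand genomes is about 83 million bases, giving roughly 330 mutations per infant and 1,660 per elderly donor.

Could nuclear copies of mitochondrial sequences supply that difference? At 50% mtDNA by mass, there are about 190,000 mitochondrial genomes per haploid nuclear genome, so I'd be sampling only about 0.03 nuclear genome equivalents. Whole-genome alignment and BLAST should remove most reads from known pseudogenes. Even an uncatalogued, full-length insertion diverging by 1% would contribute only around four or five false variants. I'd need over a thousand, preferentially in older donors, so this doesn't hold up.

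I also wonder about oxidation or deamination during the warm incubation and phenol extraction. These lesions generally affect one strand, whereas duplex calling requires agreement between both. End repair can copy some damage across near fragment ends, but routine end trimming limits that, and processing the groups together makes a consistent fivefold artefact unlikely.

I would conclude that low-frequency mitochondrial point mutations are about five times more abundant in elderly prefrontal cortex, consistent with somatic accumulation with age. That is roughly 0.33 versus 0.07 distinct mutations per genome sequenced. Counting each once and excluding variants above 1% means that this describes rare mutation diversity at the matched depth, leaving out the burden from clonal expansion. It doesn't establish the cause, the time course between these ages, or any functional harm.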